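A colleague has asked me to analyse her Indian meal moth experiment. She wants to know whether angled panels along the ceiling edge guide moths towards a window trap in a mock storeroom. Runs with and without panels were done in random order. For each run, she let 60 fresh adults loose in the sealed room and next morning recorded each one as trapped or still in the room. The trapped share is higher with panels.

This resembles the mosquito hut comparisons in which a bigger trap share can mislead. That happens when insects arrive by themselves and a fitting may obstruct their way in, so that fewer in the room inflate the share with no added capture. Labs disagree about how much this matters, so in any building with free entry it needs checking against the raw counts.

Her moths, however, were put inside a sealed room, and all 60 were accounted for. The panels had no say in how many were present. One fewer in the room is necessarily one more in the trap, so the share and the catch tell the same story.

I will therefore divide each trap count by 60 and compare the two arrangements by binomial regression, treating runs as the replicates and allowing for variation between them. Then I will give her both percentages and a confidence interval for the difference. If that interval lies above zero, she can say that the panels sent more moths into the trap.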